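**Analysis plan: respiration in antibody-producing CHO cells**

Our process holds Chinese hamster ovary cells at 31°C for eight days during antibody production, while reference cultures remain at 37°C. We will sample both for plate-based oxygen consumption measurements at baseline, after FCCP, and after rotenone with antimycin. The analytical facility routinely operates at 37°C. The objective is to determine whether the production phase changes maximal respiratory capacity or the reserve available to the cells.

The production cells would be measured six degrees above the temperature to which they have adapted. In mouse adipocytes, that shift can erase a lead in maximal respiration that is visible at 31°C, while leaving a roughly 2.5-fold basal elevation intact. Whether CHO cells share this behavior must be tested.

We will therefore assay production and reference cells together at both 31°C and 37°C. Plates will equilibrate for about 90 minutes without CO2 at the assay temperature, and FCCP will be titrated per condition, starting from 1 µM.

Basal and maximal rates will be the initial and peak FCCP readings minus each well's inhibitor-resistant rate, normalized to DNA. Reserve will be maximal minus basal.

The primary comparison will be maximal respiration between cultures within each assay temperature. We will test the culture-by-assay temperature interaction separately for each outcome. An advantage at 31°C that shrinks at 37°C will indicate masking. Matching maxima at 37°C alone will not be accepted as evidence of unchanged capacity or of reserve lost through adaptation.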